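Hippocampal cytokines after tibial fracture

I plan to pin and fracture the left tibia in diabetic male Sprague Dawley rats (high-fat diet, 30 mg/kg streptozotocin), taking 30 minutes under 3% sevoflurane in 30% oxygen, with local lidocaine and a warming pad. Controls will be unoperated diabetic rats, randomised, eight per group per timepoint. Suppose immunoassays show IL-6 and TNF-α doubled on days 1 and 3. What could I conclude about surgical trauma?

The operated rats get several things the controls don't, so I'll start with sevoflurane. It can raise hippocampal cytokines, but that concern applies mainly to hours of exposure, repeated exposure, or very young or old brains. Here it would have to sustain a doubling for three days after just 30 minutes at a little over one MAC, despite washing out rapidly. Diabetes may increase susceptibility, but I still think that is unlikely. A fracture, by contrast, releases inflammatory signals for days.

The 30% oxygen is too mild and brief to cause appreciable oxidative injury, and it helps prevent hypoxia. The warming pad limits hypothermia, provided it doesn't overheat the rat. Local lidocaine wears off within hours and would, if anything, dampen inflammation. Streptozotocin and the diet are shared by both groups. The pin, marrow disruption, pain and reduced mobility all belong to the surgical injury being modelled.

At collection, I wonder about cytokine-rich blood left in the hippocampus. Blood makes up only a few percent of brain volume, so plasma concentrations would have to be very high to double the tissue reading. That is unlikely by day 3, and perfusing both groups with saline would reduce it further.

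I'd conclude that tibial fracture and pinning under anaesthesia raises hippocampal IL-6 and TNF-α about twofold on days 1 and 3 in diabetic male rats, with surgical trauma the likeliest main cause. An anaesthesia-only group would formally separate the contributions, but I'd expect it to sit close to the unoperated controls. The result would not establish cognitive impairment or show that diabetes amplifies the response.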